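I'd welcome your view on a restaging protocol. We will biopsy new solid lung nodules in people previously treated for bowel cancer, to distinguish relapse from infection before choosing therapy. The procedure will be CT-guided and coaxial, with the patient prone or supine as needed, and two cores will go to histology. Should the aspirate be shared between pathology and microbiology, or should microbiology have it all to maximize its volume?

Your choice turns on whether a weaker look at the same target is redundant. It is redundant only when the stronger look catches everything that it would. If each has its own blind spots, the pair beats either.

In lung biopsy, aspirates reveal some cancers that cores miss, though nobody has established why. Giving microbiology everything would leave those relapses looking benign or indeterminate, and could delay treatment. Combining specimens roughly halves missed malignancies in general, but the evidence is retrospective, and I can't promise that size for bowel metastases.

Share it, and ask specifically for a cell block. Once the cores are out, draw the aspirate through the introducer with a 10 mL syringe, so that no second needle is needed. Agree on minimum volumes with both laboratories, keep the microbiology portions unfixed, and put the rest in formalin. The block can also support immunohistochemistry for tumor origin if the cores are scant. Treat cancer in either specimen as positive, and keep pursuing a suspicious nodule even if something grows.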